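Can a standard stock supply the very result that you are testing for? Vgat-FlpO mice, used to target inhibitory neurons, can have seizures after surgery even when no neurons are deliberately killed, possibly because their genetic insertion impairs inhibition. Blaming every seizure on neuron loss charges the experiment with the stock's own weakness.

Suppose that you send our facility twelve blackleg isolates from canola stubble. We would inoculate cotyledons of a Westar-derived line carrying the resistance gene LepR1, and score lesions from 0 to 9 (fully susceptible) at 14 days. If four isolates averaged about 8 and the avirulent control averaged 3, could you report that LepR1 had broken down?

Our seedlings, like the mice, bring a whole genome to the test. Their lesions, like the seizures, may reflect that background, and you could condemn a useful gene. With mice, identically operated carriers whose neurons are spared reveal the problem. Here its severity depends on the isolate, so one good control cannot exclude it.

For unknown reasons, this background weakens LepR1 enough that some avirulent isolates score 7 or 8, although they score 3 or 4 with the same gene in Topas. Report the four as undetermined. Request a retest on a Topas LepR1 line, calibrated with several avirulent isolates and a virulent one, alongside plain Topas, which must exceed about 8 by day 14. Call an isolate virulent only if disease on the Topas LepR1 line approaches that on its parent.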